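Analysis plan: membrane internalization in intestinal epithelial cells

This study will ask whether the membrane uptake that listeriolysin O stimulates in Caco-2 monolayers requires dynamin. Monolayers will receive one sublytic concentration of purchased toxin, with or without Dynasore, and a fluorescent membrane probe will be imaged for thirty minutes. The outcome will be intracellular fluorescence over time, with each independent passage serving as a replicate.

Before uptake is interpreted, permeabilization under toxin plus Dynasore will be compared with that under toxin alone, Dynasore alone and vehicle. It will be calculated as propidium iodide-positive nuclei divided by total nuclei, within the imaging period.

This comparison is required because individually tolerated agents can be harmful together. In glia, chlorpromazine increases cytotoxicity at higher pneumolysin doses and loses the inhibition it shows at a low dose. Whether the present pairing interacts in Caco-2 cells is not established.

Drug activity will be verified with labeled transferrin. Stimulated uptake will be expressed as (F/F₀ with toxin)/(F/F₀ without toxin), where F₀ is starting fluorescence and both terms share the same pretreatment. This adjusts for baseline drug effects but not for joint injury.

Reduced uptake with unchanged permeabilization will be taken to support dynamin dependence at the tested concentration. If both are unchanged, an unrelated dynamin inhibitor will be tried. If the combination increases permeabilization, no route will be assigned or excluded, and both assays will be repeated at one half and one quarter of the toxin concentration.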